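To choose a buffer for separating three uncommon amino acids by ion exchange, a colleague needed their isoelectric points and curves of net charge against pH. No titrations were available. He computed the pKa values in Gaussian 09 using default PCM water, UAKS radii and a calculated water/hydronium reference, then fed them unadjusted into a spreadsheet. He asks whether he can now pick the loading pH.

His isoelectric points could be about two units too high, so a compound he expects to bind a cation exchanger might flow through. Default IEF-PCM with UAKS tends to overestimate pKa, and averaging two high values preserves the bias. Its handling of electron density outside the cavity appears to contribute.

He should recompute the energies with charge-compensated D-PCM on solution-optimized geometries, using `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. The improvement, around half a unit to one unit, depends on the compensation, so he must confirm it in the output. The basis and cavity should stay as written, including for water and hydronium.

With thermal corrections included, proton transfer to water gives pKa = ΔG/1.364 − 1.74 (kcal/mol, 298 K, all species at 1 M). He can then redraw the curves and average the two pKa values flanking the neutral form.

Errors of one to two units will remain, and more for side chains. Evidence for the recipe is narrow, so he should check a known analogue and scout several loading pH values.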